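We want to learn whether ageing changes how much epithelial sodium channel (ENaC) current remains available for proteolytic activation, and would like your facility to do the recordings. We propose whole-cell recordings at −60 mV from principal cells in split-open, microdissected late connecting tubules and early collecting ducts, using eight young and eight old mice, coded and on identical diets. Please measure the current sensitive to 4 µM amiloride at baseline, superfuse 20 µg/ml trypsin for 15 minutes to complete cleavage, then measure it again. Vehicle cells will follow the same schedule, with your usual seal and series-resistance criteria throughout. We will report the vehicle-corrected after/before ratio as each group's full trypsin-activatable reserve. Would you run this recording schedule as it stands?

Your ratio compares amiloride-sensitive current at two moments, and each reading reflects channel number, open probability and driving force. It measures the full cleavable reserve only if open probability rises while the other two hold steady, or change equally with vehicle.

Amiloride at 4 µM is well above ENaC's half-blocking concentration of roughly 0.1 µM, and the subtraction should remove leak and other conductances that trypsin activates. Your series-resistance criteria limit voltage error, while coding and matched diets cover the obvious group biases. Incomplete cleavage seems unlikely too, since 20 µg/ml trypsin should act on exposed channels within a few minutes.

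That speed raises the question of what happens during the rest of the 15 minutes. At −60 mV, newly activated channels admit extra sodium continuously. Pipette dialysis buffers this, but a few hundred picoamperes into a cell of about a picolitre delivers a few millimolar per second. Sodium could therefore accumulate, reducing the driving force and promoting feedback inhibition and rundown. Prolonged proteolysis might also reduce the current. Vehicle cells experience neither the extra influx nor the protease, so their decline cannot correct for these losses, and a good seal would not reveal them.

The current could thus peak early and fall before your second reading. A threefold activation followed by a 40% loss would read as 1.8-fold, indistinguishable from a smaller reserve. If old cells tolerate the load differently, you could see an age effect with no difference in cleavage, or miss a real one.

I would therefore change the schedule before recording. We should follow the current from the start of trypsin exposure, apply brief amiloride pulses every minute or so, and take the peak or early plateau against time-matched vehicle cells. Report that ratio as the maximal observed trypsin activation for each age group.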